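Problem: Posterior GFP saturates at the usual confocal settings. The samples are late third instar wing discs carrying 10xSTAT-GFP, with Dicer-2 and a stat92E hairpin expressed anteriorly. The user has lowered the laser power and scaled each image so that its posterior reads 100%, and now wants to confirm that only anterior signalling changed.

That scaling would erase a real posterior increase and inflate the anterior loss. Stat92E normally restrains unpaired expression, so depleted cells release surplus ligand, stimulating their neighbours enough to risk changing their fate.

Reimage alongside age-matched discs lacking the hairpin, using one unsaturated setting. Express each compartment relative to its counterpart in those discs, and expect a low anterior and a high posterior. To confine the perturbation, replace the hairpin with dominant-negative Domeless, which captures the ligand, though it may inhibit less strongly. Receptor RNAi will not cure the problem.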